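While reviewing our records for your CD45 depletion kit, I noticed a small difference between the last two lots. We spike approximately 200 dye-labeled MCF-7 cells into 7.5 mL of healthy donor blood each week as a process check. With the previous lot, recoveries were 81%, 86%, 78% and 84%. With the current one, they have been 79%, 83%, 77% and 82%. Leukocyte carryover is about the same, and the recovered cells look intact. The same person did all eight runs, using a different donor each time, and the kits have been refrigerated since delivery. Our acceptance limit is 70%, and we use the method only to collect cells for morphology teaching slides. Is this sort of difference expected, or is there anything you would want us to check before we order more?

Yes, a difference this small is expected, and there is nothing you need to check before ordering more. Your recoveries average about 82% with the previous lot and 80% with the current one. That gap is smaller than the spread within either lot, and every run is comfortably above your 70% limit.

With a spike of 200 cells, two percentage points amounts to just four cells. Chance alone would move recovery by around three points from run to run even if you added exactly 200 each time, and an approximate spike and a different donor each week add more variation. Four runs per lot cannot exclude a tiny real difference, but one of this size would have no bearing on teaching slides. The unchanged leukocyte carryover and intact cells also indicate that the kit is working as it should.

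I would keep your protocol, storage and weekly check as they are, and continue recording the lot number with each result. It would only be worth contacting us if recovery fell below 70% and stayed there on a repeat, declined steadily over several weeks, or came with a clear rise in leukocyte carryover. In that case, send the lot numbers and the same records you have summarized here.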